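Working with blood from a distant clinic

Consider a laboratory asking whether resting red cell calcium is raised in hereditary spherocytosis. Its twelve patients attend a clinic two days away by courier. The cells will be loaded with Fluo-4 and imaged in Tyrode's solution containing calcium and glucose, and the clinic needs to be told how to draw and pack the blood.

Specify full tubes of citrate-phosphate-dextrose-adenine (CPDA), refrigerated at once and transported at 4°C with identically treated healthy samples. Room-temperature heparin looks gentler, but the cells consume their glucose and grow permeable to calcium, which can mimic disease. Cooling slows this decline, and CPDA supplies fuel that offers some protection if the parcel warms. Its chelating action hardly affects the baseline later measured in Tyrode's solution. The evidence is limited and laboratories disagree, so verify with patient and healthy blood that two days' drift from fresh values is much smaller than the expected difference.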